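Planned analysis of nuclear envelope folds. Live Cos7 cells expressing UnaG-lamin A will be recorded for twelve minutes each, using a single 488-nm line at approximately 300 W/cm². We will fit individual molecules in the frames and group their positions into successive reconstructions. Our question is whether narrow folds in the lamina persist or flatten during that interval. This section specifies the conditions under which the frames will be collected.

Our glucose-containing medium will include glucose oxidase, catalase and bilirubin, because aeration sacrifices photons and prolonged exposure immobilizes unprotected Cos7 cells. Scavenging preserves blinking, slows isolated UnaG's darkening roughly fivefold, and brightens molecules in fixed cells.

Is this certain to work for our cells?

Not entirely. Cos7 cells survive this dose for over 3 hours in that medium, but survival doesn't prove normal physiology, and the live-cell photon gain is unquantified. We will compare movement, shape and viability with unilluminated cells in both media, and use the scavenger unless it is poorly tolerated.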